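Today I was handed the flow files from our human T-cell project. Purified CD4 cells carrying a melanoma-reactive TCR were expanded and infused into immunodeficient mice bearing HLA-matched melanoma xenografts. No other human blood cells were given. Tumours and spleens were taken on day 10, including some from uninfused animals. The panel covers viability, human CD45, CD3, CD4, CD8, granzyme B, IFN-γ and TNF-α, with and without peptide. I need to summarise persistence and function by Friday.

My first instinct is to gate CD4, but these cells have spent ten days with their antigen. Mouse tumour-specific donors can yield many CD4-negative cells in that time, richer in granzymes and less often double-positive for cytokines. If that happened here, I would report too few cells, too little cytotoxic potential and too much polyfunctionality. I don't know that human cells behave likewise, so I need to look.

Human CD45 can stand in for a congenic marker. I'll take live singlets, set the human CD45 boundary on uninfused tumours, and use everything above it for my headline numbers.

Then I'll split by CD4, getting the negative fraction from the no-peptide tubes because stimulation itself can lower staining. Tumour and spleen each need their own estimate. I'll check that the negative cells are CD3-positive and CD8-negative, and ask for the input purity, since contaminants could have expanded.

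My table will show all donors beside both subsets. If hardly any lack CD4, the usual gate was adequate. If someone enriched for CD4 at harvest, I'll label the results as covering CD4-positive donors only.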